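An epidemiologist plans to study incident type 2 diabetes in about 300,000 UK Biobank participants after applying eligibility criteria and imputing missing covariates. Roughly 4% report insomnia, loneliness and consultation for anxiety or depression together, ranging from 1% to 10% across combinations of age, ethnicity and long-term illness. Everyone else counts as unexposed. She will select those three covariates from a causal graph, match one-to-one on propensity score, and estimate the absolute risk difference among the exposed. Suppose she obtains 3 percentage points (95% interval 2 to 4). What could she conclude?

I first wonder whether matching could leave exposed people without comparable controls. There are about 12,000 exposed and 288,000 unexposed participants, and even where exposure reaches 10%, there are nine potential controls per exposed person. Shortages would arise only as prevalence approached 50%. With three covariates, close balance should be achievable while discarding almost nobody exposed.

Next I consider what selecting only those covariates leaves behind. A causal reading depends on her graph being right, and deprivation is a plausible omission. As a rough illustration, a factor 20 percentage points more common among the exposed that adds 4 points of diabetes risk would contribute 0.8 points. That could shift the estimate, but erasing it would take much stronger confounding or several such factors. Imputation should add little distortion, since these covariates are rarely missing.

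The exposure coding also puts people with one or two stressors among the controls. That probably makes the contrast smaller than one against people with none, but it defines the question without invalidating the answer.

She could conclude that participants reporting all three stressors had about 3 more diabetes diagnoses per 100 over follow-up, plausibly 2 to 4, than comparable participants without the full combination. If her graph and imputation assumptions hold and follow-up is comparable, that estimates the average effect among the exposed, roughly 360 extra cases. It applies to these UK Biobank participants and does not show which stressor matters most or whether they act synergistically.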